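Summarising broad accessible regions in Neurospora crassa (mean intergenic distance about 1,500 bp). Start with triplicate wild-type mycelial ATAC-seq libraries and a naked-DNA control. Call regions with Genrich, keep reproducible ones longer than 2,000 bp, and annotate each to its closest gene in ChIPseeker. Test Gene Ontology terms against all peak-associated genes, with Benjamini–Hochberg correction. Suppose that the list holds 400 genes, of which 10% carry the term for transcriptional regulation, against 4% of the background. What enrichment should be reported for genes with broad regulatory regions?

The list contains 40 genes with the term, where 16 would be expected from the background, giving a ratio of 2.5. A one-sided test gives a p-value of very roughly 10⁻⁷, which should survive correction across a few thousand terms. Using peak-associated genes as the background already allows for which genes have a detectable peak.

One consideration is that a region over 2,000 bp exceeds the average intergenic gap, so the list will favour genes with long upstream spaces. That would matter for a claim that accessibility predicts function independently of spacing. Here the aim is to describe which genes have broad regulatory regions, and having room for one is part of that property. Closest-gene annotation will sometimes pick the wrong member of a divergent pair, but that should mostly dilute the association.

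Report that genes associated with broad accessible regions are enriched 2.5-fold for transcriptional regulation (40 of 400, or 10%, against 4% of all peak-associated genes), together with the adjusted p-value from the analysis.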